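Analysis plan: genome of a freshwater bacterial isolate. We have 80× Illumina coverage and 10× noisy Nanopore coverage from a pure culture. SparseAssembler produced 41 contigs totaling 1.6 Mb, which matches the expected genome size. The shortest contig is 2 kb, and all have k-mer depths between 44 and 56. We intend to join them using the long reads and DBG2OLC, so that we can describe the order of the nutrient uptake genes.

The usual approach is to supply every contig, which can shorten and fragment the assembly of a repeat-rich genome. There, collapsed repeats link unrelated long reads, and shallow or tiny contigs make poor anchors, so one first plots depth against length and discards them.

Our contigs, however, are all at least 2 kb long, share one narrow depth band and add up to the expected genome size. A filter would have nothing to remove. We will therefore give all 41 to DBG2OLC, call the consensus and polish with the Illumina reads.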